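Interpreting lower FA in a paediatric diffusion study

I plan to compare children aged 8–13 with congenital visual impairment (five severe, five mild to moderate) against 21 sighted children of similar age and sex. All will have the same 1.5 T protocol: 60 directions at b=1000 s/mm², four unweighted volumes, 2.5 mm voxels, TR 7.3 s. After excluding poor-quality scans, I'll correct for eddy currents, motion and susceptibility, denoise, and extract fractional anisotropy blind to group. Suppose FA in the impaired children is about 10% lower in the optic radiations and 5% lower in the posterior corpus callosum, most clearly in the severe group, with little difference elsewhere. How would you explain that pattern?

Tensor FA is easiest to interpret in a still adult brain with thick, coherent tracts, so it is worth asking whether these children meet those conditions.

Stillness is the first question, since visually impaired children might move differently, and correction leaves some residual error. To explain your result, though, motion would have to lower FA by 10% in the optic radiations, track severity and spare other tracts. Motion that large usually leaves widespread changes and visible signal dropout. After your exclusions and correction it is an unlikely explanation, and comparing the displacement and outlier counts from preprocessing would check it.

Tract size matters more. Both regions border the ventricles, and a thinner tract shares more of its 2.5 mm voxels with fluid or neighbouring fibres. This could contribute to the difference, particularly if any child has enlarged ventricles or periventricular injury, so check the tract cores and mean diffusivity. In otherwise normal brains, however, selective thinning would itself point to altered visual pathways.

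I would explain the pattern as altered development of visual white matter following reduced input from birth, possibly with transsynaptic degeneration from retinal or optic nerve disease. The optic radiations carry thalamic input directly to visual cortex and should be most affected. The posterior callosum mixes visual with parietal and temporal fibres, so a smaller effect fits. The severity gradient supports this reading, although five children per subgroup makes it tentative. FA alone cannot distinguish reduced myelination from changes in axon packing or coherence.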